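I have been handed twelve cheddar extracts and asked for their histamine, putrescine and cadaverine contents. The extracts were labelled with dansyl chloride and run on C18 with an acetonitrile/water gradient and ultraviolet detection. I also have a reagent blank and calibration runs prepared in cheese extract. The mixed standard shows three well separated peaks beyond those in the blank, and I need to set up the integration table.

Does histamine need more than one integration window? It would if the label were 1-pyrenesulfonyl chloride. With that reagent, fully labelled histamine can give three widely separated peaks of the same mass, one just after cadaverine, and I would locate them with histamine alone and sum their areas.

These extracts were dansylated, however. Dansyl histamine normally gives one peak, and three peaks from three amines agrees with that. I will assign one window to each amine, integrate as usual and read the concentrations from the calibration in cheese extract.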